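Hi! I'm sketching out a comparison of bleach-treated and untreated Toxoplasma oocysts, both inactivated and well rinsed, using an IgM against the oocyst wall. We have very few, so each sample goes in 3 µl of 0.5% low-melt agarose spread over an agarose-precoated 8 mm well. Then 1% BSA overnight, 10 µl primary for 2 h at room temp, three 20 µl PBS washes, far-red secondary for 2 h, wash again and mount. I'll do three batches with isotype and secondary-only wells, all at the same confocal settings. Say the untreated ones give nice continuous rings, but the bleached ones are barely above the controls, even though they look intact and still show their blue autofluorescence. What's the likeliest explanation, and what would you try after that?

My first thought is whether something as large as IgM can get through the agarose. Three microlitres over an 8 mm well makes a layer roughly 60 µm thick, and 0.5% agarose has pores much wider than the antibody. Diffusion should take minutes, and the continuous rings on untreated oocysts show that delivery and detection work. The small washes might leave background, but would not selectively erase one sample's signal.

Could leftover bleach destroy the antibody or dye? Enough would have to survive thorough rinsing and a night in 1% BSA, which readily consumes hypochlorite. I find that very unlikely.

Next I ask whether an intact appearance means an intact surface. It doesn't, because the oocyst wall has two layers, and bleach strips the thin outer one while leaving the tough inner one. That inner layer preserves the shape and retains blue autofluorescence, attributed to dityrosine crosslinks. An oocyst can therefore look normal by light microscopy after losing the material your antibody binds.

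So I think the likeliest explanation is that bleach removed an outer-wall epitope. It could instead have oxidised the epitope in place, and this staining alone cannot distinguish those possibilities. I would use unbleached oocysts for routine work with this IgM.

With so few to spare, I would next try a short bleach exposure series, quenched with thiosulfate and rinsed, including a mock treatment that gets the same quench. Patchy, then absent rings would fit progressive stripping. Alongside it, I would use an inner-wall probe, such as dectin-1-Fc for beta-glucan, which should still label bleached oocysts and show that their remaining wall is accessible. If you need to establish physical removal, transmission electron microscopy of treated and untreated walls is the direct test.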